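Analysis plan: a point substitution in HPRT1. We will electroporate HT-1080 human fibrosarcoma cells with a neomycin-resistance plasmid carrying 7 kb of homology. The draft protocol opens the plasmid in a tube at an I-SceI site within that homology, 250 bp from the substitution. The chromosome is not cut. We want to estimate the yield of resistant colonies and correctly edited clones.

We will amend the protocol so that the main arm receives circular donor (10 micrograms) with nuclear-localized I-SceI expression plasmid (13 micrograms) in 0.8 mL. Although free ends promote integration, pre-cutting in this system can cost about two thirds of the colonies and may leave no targeted clones. We will also move the cut about 1 kb from the substitution, keeping homology on both sides, because nearby edits are usually lost.

These expectations rest on narrow evidence, so the pilot will include pre-cut donor and uncut donor without nuclease, with total DNA matched using empty vector.

Each arm will be seeded at several densities, with about 500 unselected cells plated separately to measure plating efficiency. The primary outcome will be:

Integration frequency = resistant colonies / (cells plated × plating efficiency).

Targeted fraction and edit retention will be reported separately. A clone will count as targeted only if both junction PCRs are positive and the unmodified locus product is absent. We will sequence the edit before and after counterselecting for backbone loss.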